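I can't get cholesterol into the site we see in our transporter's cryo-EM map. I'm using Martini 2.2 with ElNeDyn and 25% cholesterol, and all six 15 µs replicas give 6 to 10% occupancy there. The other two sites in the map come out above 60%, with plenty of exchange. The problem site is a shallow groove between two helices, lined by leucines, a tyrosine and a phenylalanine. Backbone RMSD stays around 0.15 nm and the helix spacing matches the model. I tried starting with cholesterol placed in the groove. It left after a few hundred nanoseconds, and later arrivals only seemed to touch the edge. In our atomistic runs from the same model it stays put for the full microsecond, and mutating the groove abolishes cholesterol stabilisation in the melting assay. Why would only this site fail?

Most likely the tyrosine or phenylalanine has swung into the groove. ElNeDyn holds the backbone but leaves side chains free to reorient, so a shallow site can close in every replica with an excellent RMSD. That would explain why later arrivals only touch the edge.

1. Check the side chains first. Map your atomistic trajectory to beads and compare each ring's distance to a core backbone bead, especially around the moment the seeded cholesterol leaves. If a ring flips only in Martini, restrain just that residue with this distance or a dihedral (as in scFix). For a distance, use the atomistic mean and start with k ≈ RT/σ², where σ is the atomistic standard deviation (about 1000 kJ/mol/nm² for 0.05 nm at 310 K). Tune it to match the orientation, never a desired occupancy. Restart from the correct orientation and keep the restraint on throughout production. Run three seeded and three empty replicas of about 5 µs, looking for both retention and rebinding.
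2. If the groove stays open, see whether phospholipid tails fill it. If so, check that your lipid composition matches the atomistic runs.
3. If it is open and accessible, Martini 2.2 probably misses the close packing or tyrosine hydrogen bond that this site needs. Try Martini 3 with its updated cholesterol and side chain corrections, checking the rings there too, or use atomistic replicas for this site.

Given the map, atomistic stability and mutant, I would trust the site and skip further unchanged runs. Check the side chain in cholesterol-free atomistic runs too, because restraining a naturally closing groove inflates occupancy. Report occupancy with and without any restraint, and confirm that the other two sites are unaffected.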